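Growth favours cells that have avoided a burden, so the cells eventually examined may misrepresent those first made. In Candida, independent clones lacking a gene can all have lost one parent's variants across much of a chromosome. Possibly only those cells tolerate the deletion, which then looks harmless.

In T cells carrying an HIV reporter, integrated copies become scarcer over a week, probably because cells expressing them divide less. Late sampling can thus conceal the effect of a drug that reduces integration but also silences the copies. Both readouts appear to be filtered by which cells thrive.

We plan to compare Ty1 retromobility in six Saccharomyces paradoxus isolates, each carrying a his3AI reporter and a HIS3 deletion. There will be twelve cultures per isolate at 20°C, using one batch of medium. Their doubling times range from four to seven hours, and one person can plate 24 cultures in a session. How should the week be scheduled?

Scheduling by convenience would give that kind of filter more generations to act in some isolates than in others. His+ cells resemble the expressing T cells, and unmarked yeast the favoured Candida clones. In S. cerevisiae, His+ frequency drops during regrowth, probably through a fitness cost, and early stationary harvests can give sixfold lower apparent rates. We can only suspect this in S. paradoxus, but fast isolates might wrongly rank as least active.

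1. Use pilot curves to choose a mid-exponential harvest density for all isolates.
2. Inoculate at 5,000 cells/mL, staggering starts by lag + doublings × doubling time. Eleven doublings take 44 to 77 hours.
3. Regrow spare samples at 30°C and compare frequencies before and after, which should reveal any loss.
4. For the ranking itself, harvest by measured density after matched doublings, and plate without outgrowth.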